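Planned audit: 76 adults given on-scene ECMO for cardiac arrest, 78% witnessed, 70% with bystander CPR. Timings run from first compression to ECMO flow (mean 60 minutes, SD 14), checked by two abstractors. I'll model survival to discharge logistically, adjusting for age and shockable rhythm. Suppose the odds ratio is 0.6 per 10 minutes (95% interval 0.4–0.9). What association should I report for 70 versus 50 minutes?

Your clock starts at first compression, so it omits any preceding time without circulation. If patients with longer low-flow times also waited longer for CPR, some of that harm would be attributed to low-flow duration. To explain an odds ratio as strong as 0.6 per 10 minutes, though, those delays would have to track low-flow time closely. Most of your arrests were witnessed and most received bystander CPR, which limits the delay for much of the cohort, while time to ECMO depends largely on team dispatch, travel and cannulation. Adjusting for rhythm also captures a little of that delay. Some confounding is possible, but it is unlikely to account for the association.

Scaling the estimate also assumes that log odds change roughly linearly with time. Marked curvature would matter at the extremes, but 50 and 70 minutes each lie only about 0.7 standard deviations from your mean, where the data should support the fit best.

The contrast spans two 10-minute steps, so square the estimate and its limits. Report an adjusted odds ratio of 0.36 (95% interval 0.16 to 0.81). You could write: "After adjustment for age and shockable rhythm, a low-flow time of 70 rather than 50 minutes was associated with 64% lower odds of survival to discharge among patients receiving on-scene ECMO." Keep the word "odds", since the reduction in survival probability will be smaller and depends on baseline survival.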